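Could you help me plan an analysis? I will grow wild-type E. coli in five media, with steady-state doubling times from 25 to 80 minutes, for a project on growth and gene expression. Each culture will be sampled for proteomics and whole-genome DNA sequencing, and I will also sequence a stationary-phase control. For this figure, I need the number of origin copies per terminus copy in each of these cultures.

Your own sequencing will answer this. Independent datasets become necessary when you want a gene's general protein response to growth rate, or the pattern of those responses along the chromosome, because such slopes often change between datasets, even in sign. Your figure concerns DNA copies in the cultures you sample, and no protein slope enters that calculation.

Use ordinary marker frequency analysis:

1. Harvest during balanced exponential growth, stopping replication promptly, and prepare all DNA samples alike.
2. Align the reads to your strain's genome and count them in equal windows, masking repeats such as the ribosomal RNA operons.
3. Normalize for library size and divide by the stationary control, after checking that its profile has no replication gradient.
4. Fit log₂(coverage) against distance from the origin along each chromosome arm.
5. Subtract the fitted terminus value from the fitted origin value, and raise two to that power.

Check that the two arms give similar answers, as you normally would. Then plot the five ratios against growth rate and use them for the figure.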